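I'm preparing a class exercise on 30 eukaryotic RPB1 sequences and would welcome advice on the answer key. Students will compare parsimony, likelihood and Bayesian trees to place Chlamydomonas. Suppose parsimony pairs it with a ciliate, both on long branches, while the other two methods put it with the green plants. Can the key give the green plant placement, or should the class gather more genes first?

Your alignment is enough for this exercise. More genes would be needed if some of the slowest sequences formed an unexpected clade. That happens in deep RPB1 trees, and neither strong model-based support nor survival after removing long branches establishes such a group.

In your scenario, the odd pair are both fast, parsimony is what joins them, and the model-based methods return Chlamydomonas to its known relatives. Ordinary long-branch diagnosis covers that. Rapidly changing sequences acquire some identical residues by chance, and parsimony can read those matches as shared ancestry.

Have the class proceed as follows.

1. Run all three methods on the same trimmed alignment, recording support for each placement.
2. Draw the trees with branch lengths, so that the two long branches are visible.
3. Delete the ciliate and repeat parsimony to see whether the alga moves back, remembering that another long branch could attract it instead.

In the key, identify the parsimony pairing as long-branch attraction and place Chlamydomonas with the green plants.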